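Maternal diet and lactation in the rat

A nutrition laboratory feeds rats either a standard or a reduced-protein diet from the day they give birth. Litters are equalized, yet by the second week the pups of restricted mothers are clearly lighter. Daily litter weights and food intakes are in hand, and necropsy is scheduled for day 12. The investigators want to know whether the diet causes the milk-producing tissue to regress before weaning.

Treat thoracic and abdominal-inguinal glands as separate primary samples. A litter grows on the output of all the glands it suckles, and these need not regress together. In mice, the thoracic #3 glands can involute while the customary #4 glands of the same mother show normal involution markers. A section from one convenient site could therefore wrongly clear the diet.

1. Keep a record of pup losses and teat use. At necropsy, photograph all six pairs of rat glands in place.
2. Remove and weigh a defined thoracic pair and the usual abdominal-inguinal pair from every mother. Add any abnormal gland and its counterpart from a control. Keep small or unsuckled glands, and never pool sites.
3. Fix the left glands and snap-freeze the right, first clearing muscle and lymph nodes from the tissue to be frozen. If the sides differ visibly, split each gland between the two treatments.
4. At both sites, measure alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein.
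5. Compare diets within each site, counting each mother once. Before claiming a regional response, test whether diet changes the difference between a mother's two sites.

Involution is present where alveoli are lost, pSTAT3 and cell death rise, and pSTAT5 falls. Abundant casein does not prove that milk reaches the pups. If both sites are normal, give more attention to milk composition, ejection and nursing behavior.

Where a gland has regressed, consult the teat records, because abandonment itself causes local involution. Virgin and late-pregnant samples from that site help establish how fully it had developed beforehand.

The evidence for this regional difference is slight and comes from mice. Whether it occurs in underfed rats is something the paired samples must show.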